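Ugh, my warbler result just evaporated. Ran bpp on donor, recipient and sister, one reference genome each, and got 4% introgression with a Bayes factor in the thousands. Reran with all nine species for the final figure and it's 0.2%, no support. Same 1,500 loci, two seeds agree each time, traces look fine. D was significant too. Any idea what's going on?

With one sequence per species, bpp support for a few percent introgression can come and go with the species included and the other gene flow modelled. Neither run is necessarily right. The cause is uncertain, but collapsed haplotypes and poorly estimated population sizes are suspects, so inspect the donor's and recipient's theta intervals.

First draw the nine-species network from the control file. Added species subdivide branches, so an ancestral edge may now be confined to a tip. If the introgression time presses against a divergence time, try the ancestral branch. Check direction too.

The trio may also have misassigned real gene flow. Introgression from your donor's relative, or from a distant lineage into the sister, can produce both a significant D and a huge Bayes factor. Run Dsuite's f-branch on all nine with a suitable outgroup, then add species back one at a time, starting with the donor's closest relatives. A few hundred loci may show which removes the signal. On all 1,500, fit the alternative edges, and run five and nine species with and without major events elsewhere, including between sisters, which f-branch misses. Tabulate phi, its interval and the Bayes factor.

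Unequal substitution rates or errors in one assembly can also fool both D and strict-clock bpp, so compare distances to the outgroup and try a relaxed clock.

Claim introgression only if support persists, including with all nine. Otherwise, report excess allele sharing, show the conflicting fits and call the event unresolved. Phased sequences and more individuals, especially of the recipient, may help.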